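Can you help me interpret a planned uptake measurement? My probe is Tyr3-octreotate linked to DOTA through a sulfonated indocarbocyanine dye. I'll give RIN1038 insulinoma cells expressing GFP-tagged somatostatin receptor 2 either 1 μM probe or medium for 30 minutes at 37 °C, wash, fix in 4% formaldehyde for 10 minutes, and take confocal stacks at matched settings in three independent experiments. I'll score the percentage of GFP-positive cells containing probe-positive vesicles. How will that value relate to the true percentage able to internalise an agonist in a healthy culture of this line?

I'll follow the probe from the medium to the scored vesicle. At 1 μM, it should occupy most receptors even if the dye costs it some affinity, and losses to plastic or serum should hardly dent that excess. Octreotate is an agonist whose N-terminus tolerates bulky additions, and 30 minutes at 37 °C is ample for SSTR2 to carry it into endosomes.

Could the conjugate harm the cells enough to change that count? It would have to disable endocytosis or detach a sizeable fraction of them within half an hour. A sulfonated dye and polar chelator cross membranes poorly, and micromolar DOTA cannot deplete millimolar calcium or magnesium. Somatostatin signalling can suppress secretion and growth, but effects on growth take much longer. I don't see toxicity shifting the result appreciably.

Some probe will also enter by fluid uptake, which could make a cell positive without receptor internalisation. However, receptors concentrate the ligand far beyond what a vesicle captures from the medium, so that background should be faint. The GFP lets me check that bright probe vesicles also contain receptor, while the medium control shows the receptor's resting distribution.

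Next come washing and fixation. Washing removes free probe and some surface probe while leaving endosomal contents behind. The peptide's lysine allows formaldehyde crosslinking, and there is no detergent step to extract it. Some probe may recycle out or be cleaved, but a cell would need to lose nearly all its vesicular signal to be scored negative. The stacks then separate internal spots from the surface rim.

I expect your value to be a good approximation of the true percentage among GFP-positive cells, and probably high, with at most a small undercount of the dimmest cells. It applies to the receptor-expressing population, which represents the whole culture to the extent that its cells are GFP-positive.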